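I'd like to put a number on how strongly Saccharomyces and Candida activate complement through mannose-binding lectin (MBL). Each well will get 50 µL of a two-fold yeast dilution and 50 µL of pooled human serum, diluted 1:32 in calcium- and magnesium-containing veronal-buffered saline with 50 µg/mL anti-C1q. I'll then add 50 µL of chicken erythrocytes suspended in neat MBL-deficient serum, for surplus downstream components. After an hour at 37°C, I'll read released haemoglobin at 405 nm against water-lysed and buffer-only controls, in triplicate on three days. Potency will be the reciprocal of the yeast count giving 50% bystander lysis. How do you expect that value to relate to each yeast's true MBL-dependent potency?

Bystander lysis reports terminal complement complexes generated on the yeast that then insert into nearby erythrocytes, whichever pathway made the C5 convertase. Specificity therefore depends on MBL being the only effective way in. Anti-C1q is aimed at the classical pathway, which leaves me wondering about the alternative pathway, since yeast walls activate it well.

That pathway needs fairly concentrated serum and fades at dilutions beyond roughly 1:10 to 1:20. Your pooled serum ends up at 1:96, which would be safe alone. But the erythrocytes arrive in neat MBL-deficient serum, making each well about one-third serum, with ample C3, factor B, factor D and properdin, and magnesium available. The yeast can therefore start and amplify complement activation without any MBL. Your buffer-only control will miss this because it contains no yeast.

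I expect fewer yeast to be needed for 50% lysis, so your value will overestimate MBL-dependent potency, possibly by a lot. The excess need not be equal for Saccharomyces and Candida, because their walls differ, so even the ranking could be wrong.

Run each yeast titration in parallel without the pooled serum, then with purified MBL added back. Dilute the deficient serum until yeast alone gives negligible lysis while added MBL still restores it, or block factor B. Only under those conditions would I call the endpoint an MBL-dependent potency.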